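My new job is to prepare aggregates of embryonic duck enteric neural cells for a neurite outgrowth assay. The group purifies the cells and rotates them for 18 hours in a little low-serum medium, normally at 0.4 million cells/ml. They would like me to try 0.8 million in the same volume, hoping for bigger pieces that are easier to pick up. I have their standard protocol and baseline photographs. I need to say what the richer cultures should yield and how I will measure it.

When cells hardly divide, aggregate size and number draw on one fixed supply, so smaller aggregates must be more numerous if the same share of cells joins them. In quail enteric cultures, size holds roughly level up to about 0.5 million cells/ml and then declines. Neither extra collisions nor self-limiting growth would have led me to expect that. I should warn the group that doubling the density may give them many smaller pieces.

That expectation rests on one laboratory's work with well-formed quail aggregates. Duck needs checking, and I would not carry the reasoning over if our cells proliferate or their aggregates fuse freely.

First, I will pilot both densities from one preparation, counted after recovery, with identical composition, speed and duration.

Second, I will write down what qualifies as an aggregate and log small or loose clusters separately, so that my selection cannot disguise a shift.

Third, I will settle the cultures for five minutes, place the lowest 20 µl in a non-adhesive dish and swirl for sizing. The dense sample will decide the objective, with 20× phase contrast as my first try. The field number will be 50 divided by the dilute sample's count per field, rounded up. Totals will come from tiling entire samples, because swirling concentrates objects centrally.

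Fourth, I will compare totals with the cell balance. At equal volume and packing, the fold change in number is 2 × (new incorporated fraction/old incorporated fraction) × mean(old diameter³)/mean(new diameter³). An imagined 10% drop in diameter, with incorporation unchanged, would mean about 2.7 times as many. Smaller aggregates without more than a doubling would send me looking for dead or leftover cells.

Finally, I will repeat this on fresh preparations. If the group mainly wants larger pieces, longer rotation is the better thing to test, since quail aggregates keep enlarging until at least 48 hours.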